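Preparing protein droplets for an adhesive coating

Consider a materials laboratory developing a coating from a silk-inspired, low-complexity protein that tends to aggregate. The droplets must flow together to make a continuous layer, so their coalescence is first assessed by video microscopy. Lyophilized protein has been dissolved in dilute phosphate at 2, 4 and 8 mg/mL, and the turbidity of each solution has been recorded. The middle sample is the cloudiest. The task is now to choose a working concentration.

Extend the series downward, and choose by watching droplets meet. Locate the lowest concentration that yields droplets, double it stepwise, and compare diameters and the proportion of collisions ending in fusion at a fixed time after dissolution. Bring all samples to one final pH, because leftover purification acid increases with the mass of powder.

Neither the richest nor the cloudiest solution is a safe choice. Concentrated sticky proteins can arrest as minute droplets that adhere without coalescing, confining fusion to a narrow band of modest concentrations. Since scattering reflects both size and number, the clearer 8 mg/mL sample may lie far above saturation.

Test it by adding an equal volume of the same buffer. Growth or increased cloudiness within minutes suggests arrest rather than irreversible aggregation. Also monitor thioflavin T, and record coalescence before its fluorescence climbs.

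Support for this approach is limited to qualitative work on a different protein, and freely equilibrating condensates may simply enlarge with concentration. Run the series afresh for each construct, preparation, salt level or pH.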